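Can a tube be full of amyloid fibrils while the fibril dye stays dim? It can when amyloid-beta aggregates alongside a non-ionic amphipol polymer, which possibly coats the grooves that the dye occupies. Electron microscopy reveals what the dye misses. A binding signal reflects available sites, which may be far fewer than total sites.

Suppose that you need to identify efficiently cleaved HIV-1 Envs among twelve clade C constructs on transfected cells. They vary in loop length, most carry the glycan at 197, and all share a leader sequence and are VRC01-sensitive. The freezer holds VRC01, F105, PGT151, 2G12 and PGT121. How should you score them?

Variable coatings make any single site an unreliable gauge, since the best-covered samples read lowest. VRC01 is your dye, the CD4 binding site its groove, and the glycan a possible coat. In clade B, that glycan can leave a well-expressed, cleaved Env barely stained by VRC01 despite neutralization, so a low VRC01/F105 ratio can reject it wrongly. In clade C this is a suspicion, which staining other sites should settle.

1. Measure expression with both PGT121 and 2G12, as clade C often lacks the 2G12 epitope.
2. Titrate PGT151 and F105. Subtract mock fluorescence and divide each by the expression signal.
3. Set cutoffs with cleaved and uncleaved controls, using the same marker.
4. Keep Envs with strong PGT151 and weak F105, however faint VRC01 is.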